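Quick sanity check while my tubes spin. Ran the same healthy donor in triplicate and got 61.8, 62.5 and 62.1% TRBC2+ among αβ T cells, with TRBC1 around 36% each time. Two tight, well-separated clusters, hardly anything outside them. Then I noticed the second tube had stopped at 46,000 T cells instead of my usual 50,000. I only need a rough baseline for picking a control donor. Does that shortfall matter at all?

No, it doesn't matter. At 62% positive, the counting error is about 0.23 percentage points with 46,000 cells and 0.22 with 50,000, so there's no need to rerun that tube.

Your replicates agree within 0.7 points, and TRBC1 and TRBC2 together account for about 98% of the cells, with a normal healthy split. Record the baseline as 62% TRBC2+ and 36% TRBC1+, and go ahead with this donor as your control.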